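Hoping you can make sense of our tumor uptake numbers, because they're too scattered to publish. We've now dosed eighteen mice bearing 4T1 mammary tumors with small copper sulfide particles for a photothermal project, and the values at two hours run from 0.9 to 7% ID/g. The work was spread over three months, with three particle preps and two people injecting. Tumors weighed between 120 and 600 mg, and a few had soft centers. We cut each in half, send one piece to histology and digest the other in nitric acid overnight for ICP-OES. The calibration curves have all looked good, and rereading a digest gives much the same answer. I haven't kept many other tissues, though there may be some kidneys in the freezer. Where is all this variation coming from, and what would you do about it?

My best bet is the tumors and how they're sampled. Large 4T1 tumors develop poorly perfused, necrotic centers, and one half may not represent the whole. Your rereads only clear the instrument.

First plot uptake against tumor weight and histological necrosis, marking prep, injector and date. Then address these in order:

1. If large or necrotic tumors read low, dose at 100 to 200 mm³ and digest them whole, using separate mice for histology.

2. Partly missed injections are next likeliest. Run those kidneys, since low copper in both kidney and tumor suggests underdosing. In future, weigh syringes and keep tail, blood, liver and spleen.

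3. Clustering by prep suggests aggregation or dose differences. Use one batch, checking size and copper content before dosing.

4. Native copper can rival your signal, and cold digestion may be incomplete. Subtract uninjected tumor values, digest with hot nitric acid and peroxide, and check recovery from particle-spiked tissue. If background dominates, consider copper-64 labeling.

I'd treat these eighteen as a pilot and repeat with six to eight size-matched mice plus three uninjected controls, using one injector on one day. Set an exclusion rule beforehand, such as more than 10% of the dose remaining in the tail.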